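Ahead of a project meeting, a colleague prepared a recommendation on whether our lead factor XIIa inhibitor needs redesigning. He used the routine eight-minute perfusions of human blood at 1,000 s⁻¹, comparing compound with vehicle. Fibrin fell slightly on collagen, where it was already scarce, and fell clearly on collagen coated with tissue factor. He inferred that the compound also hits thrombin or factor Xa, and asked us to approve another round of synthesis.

I would hold the synthesis request, because a selective inhibitor could produce this very pattern. The recommendation assumes that fibrin on tissue factor (TF) is independent of factor XIIa. With immobilised TF and brief arterial flow, part of it can still require that enzyme, while plain collagen offers hardly any fibrin to inhibit. Collagen/TF should be read as the principal efficacy surface.

Published experience is mixed, so he should test this in our chamber. Using each donor's blood, he should run vehicle, the lead, corn trypsin inhibitor (CTI, 40 µg/mL at the draw), inactivated factor VIIa (1 µM), and both reference agents together. Inactivated factor VIIa should lower fibrin, and the pair should do more than either singly. He should then tabulate vehicle minus treated coverage on each surface, alongside the vehicle values.

If CTI also removes more fibrin with TF than without, the lead's behaviour fits its intended action. If CTI is inactive, he should adjust TF before interpreting the lead. Direct thrombin and factor Xa assays can settle the selectivity question before we commit to new chemistry.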